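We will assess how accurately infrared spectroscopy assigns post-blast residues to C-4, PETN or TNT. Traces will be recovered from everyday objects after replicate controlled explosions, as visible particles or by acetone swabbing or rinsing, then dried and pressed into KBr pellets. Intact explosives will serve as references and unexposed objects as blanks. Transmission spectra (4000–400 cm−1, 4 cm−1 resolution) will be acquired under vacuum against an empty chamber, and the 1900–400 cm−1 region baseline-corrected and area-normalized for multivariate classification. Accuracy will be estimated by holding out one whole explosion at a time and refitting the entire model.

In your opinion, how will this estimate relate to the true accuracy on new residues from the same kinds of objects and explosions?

Residues from one explosion share a charge, debris and handling, so the explosion is the right unit to hold out. Refitting the entire model each time also keeps the test spectra from influencing training.

Could dropping everything above 1900 cm−1, including the C–H stretches, matter? It would cost accuracy only if the remaining bands were too similar, and they are quite distinct. The RDX in C-4 is a nitramine, PETN is a nitrate ester and TNT is a nitroaromatic, with different strong nitro stretches between roughly 1660 and 1250 cm−1 and further differences below that. Moreover, new residues will be measured over the same window, so any lost information would lower estimated and true accuracy alike.

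Each fold trains on one fewer explosion than the final model, which introduces slight pessimism, and precision will depend mainly on the number of explosions. I would expect an approximately unbiased, perhaps slightly conservative, estimate of accuracy on new residues from the same kinds of objects and explosions.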